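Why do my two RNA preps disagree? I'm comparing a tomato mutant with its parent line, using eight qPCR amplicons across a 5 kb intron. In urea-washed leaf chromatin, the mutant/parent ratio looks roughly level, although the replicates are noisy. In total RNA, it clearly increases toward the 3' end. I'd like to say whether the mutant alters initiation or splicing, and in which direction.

The direction depends on the parent's own total RNA profile, so calibrate that against genomic DNA. If it falls toward the 3' end, lariat degradation exceeds elongation speed and your increase suggests slower splicing. If it climbs, suspect faster splicing, assuming degradation is unchanged.

Level chromatin ratios cannot establish an initiation-only effect, because persistent lariats may cancel the nascent gradient.

Fit both preps together with S(x) = F[(L − x)/v + 1/ks + fx/kd]. F, v, ks and kd describe initiation, elongation, splicing and lariat degradation at position x in length L. Estimate chromatin's retained fraction f, using 1 for total RNA.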